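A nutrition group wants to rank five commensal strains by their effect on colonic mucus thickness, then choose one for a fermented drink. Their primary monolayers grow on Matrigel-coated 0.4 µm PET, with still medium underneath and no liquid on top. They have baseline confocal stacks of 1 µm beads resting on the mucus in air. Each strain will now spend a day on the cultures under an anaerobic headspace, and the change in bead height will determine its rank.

Bead height reflects mucus regulation only while a living sheet lies underneath. On this support, anaerobic gas causes patchy damage and bacteria can remove most cells, so the ranking would confound mucus with survival.

The support must therefore change. All food arrives through the pores, which suggests enlarging them, but 8 µm pores alone prevent confluence. Cells also need a continuous surface, and a thin collagen film supplies one. The nutritional explanation remains unproven.

That film must stay attached, so activate 8 µm PET with plasma, 5% 3-aminopropyltriethoxysilane, and 1% glutaraldehyde. It must be thin, so gel 200 µL of neutralized 1 mg/mL collagen I over a 12 mm circle and dry it at 40 °C for at least 5 hours. Rinse, mount, disinfect, and add 1% Matrigel.

Since validation is limited and vanished cells escape death stains, compare whole-membrane coverage on both supports after full exposure. Then rank strains on intact sheets against bacteria-free anaerobic composites, sampling center and edge because central mucus is thinner.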